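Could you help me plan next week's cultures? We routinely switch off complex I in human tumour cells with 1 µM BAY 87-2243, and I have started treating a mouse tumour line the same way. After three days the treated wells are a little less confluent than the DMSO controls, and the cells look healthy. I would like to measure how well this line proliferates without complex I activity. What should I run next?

Establish the dose first, because potency transfers poorly between models and partial blockade can also slow growth. Titrate oxygen consumption in the mouse line to at least 20 µM. Uncouple with separately optimised FCCP, subtract the rate remaining after rotenone and antimycin A, and take the lowest dose that leaves almost none of the vehicle's maximal respiration. Do not reject it for looking high. Instead, give it to isogenic complex I knockouts for 72 hours with pyruvate and uridine. If they grow as well as vehicle-treated knockouts, use it for your proliferation experiment.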